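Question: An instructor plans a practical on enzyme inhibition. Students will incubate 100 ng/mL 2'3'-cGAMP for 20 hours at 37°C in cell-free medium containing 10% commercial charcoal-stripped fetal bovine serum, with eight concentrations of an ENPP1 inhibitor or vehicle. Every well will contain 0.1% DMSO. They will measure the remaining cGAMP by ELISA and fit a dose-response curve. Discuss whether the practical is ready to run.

Model answer: Solvent effects often confound a titration, but here DMSO is constant across all wells.

The weaker point is that the only source of enzyme is a processed biological mixture, whose activity is taken on trust. A process designed to remove one class of substance carries no promise that everything else still works. Even normal total protein says little about an individual enzyme.

The instructor is counting on the soluble ENPP1 found in ordinary serum. If that activity is missing, the vehicle wells will retain as much cGAMP as the inhibited wells. The curve will be flat, and students may decide either that the compound is useless or that it protects completely at the lowest dose. Neither follows when there is no reaction to inhibit.

The practical is therefore not ready. Charcoal-stripped fetal bovine serum can lack cGAMP-hydrolyzing activity, and without ENPP1-expressing cells most of the input should be expected to survive overnight. This is known from observation of one commercial product, and its cause is unknown.

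The instructor should supply the enzyme deliberately, either by substituting ordinary serum or by adding washed ENPP1-expressing cells to the stripped-serum medium. A rehearsal should confirm substantial loss in vehicle wells between zero and 20 hours, with cell-free controls if cells are used. Inhibitor goes in 30 minutes before cGAMP. For an ELISA midpoint of 2 ng/mL, time-zero and fully inhibited samples need a 1:50 dilution, while wells with active enzyme should also be read less diluted.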